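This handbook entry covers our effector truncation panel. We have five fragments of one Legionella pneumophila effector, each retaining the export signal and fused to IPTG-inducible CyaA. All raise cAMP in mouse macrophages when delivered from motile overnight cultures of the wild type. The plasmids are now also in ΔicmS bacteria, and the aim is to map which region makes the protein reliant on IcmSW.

1. Replace the overnight harvest for this panel. Bacteria lacking IcmS destroy the coupling protein DotL on reaching stationary phase. A fragment that no longer needs the adaptors could still look dependent, even against a wild type of identical age.
2. Follow both strains with hourly density readings and DotL immunoblots, loading equal cell amounts. This shows when the mutant's DotL starts falling.
3. Give early exponential cultures IPTG for about 2.5 hours, and confirm comparable fusion levels between strains. The duration is a working choice, so start sooner if necessary.
4. Collect in late exponential phase, ahead of any DotL loss. This step matters most. Motility is unnecessary, because the transporter is already active and IPTG supplies the fusion.
5. Wash, spin equal numbers onto macrophages, and read cAMP after one hour. Subtract the signal from a secretion-deficient strain, then divide mutant by wild type for each fragment.
6. Interpret the map only if independent RalF scores near one and dependent SdeA far lower. Low RalF export with normal expression calls for an earlier collection.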